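When is a deficit merely a delay? Rat brain slices acquire the ability to weaken their synapses over several hours after cutting, and aged tissue acquires it more slowly. Tested at four hours, old slices look impaired, yet by six they have nearly caught up. Giving every sample equal time can disguise a difference in speed as a difference in capacity.

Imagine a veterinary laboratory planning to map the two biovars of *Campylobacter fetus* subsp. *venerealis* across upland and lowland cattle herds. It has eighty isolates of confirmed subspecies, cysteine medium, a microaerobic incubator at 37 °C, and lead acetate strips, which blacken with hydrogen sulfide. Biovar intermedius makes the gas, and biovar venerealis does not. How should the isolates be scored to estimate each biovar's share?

This survey also infers what something can do from what it has done so far, and so risks counting stragglers as failures. Slow gas producers stand in for the aged slices, although no common mechanism is implied. Stopping early would understate intermedius, and could invent a regional difference if slow isolates cluster in one area. Unlike the physiologist, however, the bacteriologist can consult a gene, because true non-producers lack part of their cysteine transporter.

The customary 72-hour negative is not enough to assign biovar venerealis. On the limited evidence available, around a fifth of intermedius isolates have yet to show themselves by then. The laboratory should incubate for five days in a sealed container with an uninoculated control, counting blackening at either 72 hours or five days as intermedius. That catches most latecomers. Remaining negatives should go through L-cysteine transporter PCR before being mapped, with 714 bp indicating intermedius and 310 bp venerealis.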